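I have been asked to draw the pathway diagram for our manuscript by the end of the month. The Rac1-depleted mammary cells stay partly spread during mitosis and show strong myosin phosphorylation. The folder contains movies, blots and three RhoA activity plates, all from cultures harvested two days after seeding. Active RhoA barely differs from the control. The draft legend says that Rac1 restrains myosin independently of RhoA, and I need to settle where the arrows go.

That legend rests on lysates in which most cells were nowhere near dividing. If a fraction f has a k-fold increase, I should see about 1 + f(k − 1). Doubling RhoA in a tenth of the cells gives 1.1, which our plates could easily miss. I cannot draw a bypass yet.

I need control and depleted cells held in G2, using roughly 9 µM RO-3306 for 16–20 hours, alongside double-thymidine and vehicle-only cultures. I will keep them subconfluent in the same serum and harvest without a release interval, so that neither line slips into mitosis. DNA content, high cyclin B1 and low phospho-histone H3 will tell me whether I caught G2. Then I will compare active RhoA and myosin phosphorylation at equal protein within each condition, on three separate occasions.

A premitotic rise after Rac1 loss has only narrow support, and mammary cells may differ. If I find one, and ROCK inhibition also restores rounding in freely cycling cells, my arrow goes through RhoA. Until then, it gets a question mark.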